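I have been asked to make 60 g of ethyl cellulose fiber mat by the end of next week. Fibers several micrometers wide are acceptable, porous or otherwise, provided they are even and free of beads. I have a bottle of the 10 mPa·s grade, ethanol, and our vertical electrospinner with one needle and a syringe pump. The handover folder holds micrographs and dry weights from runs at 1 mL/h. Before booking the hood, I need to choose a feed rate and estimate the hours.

Ordinarily I would creep up from 1 mL/h and stop when the jet misbehaved near 10 mL/h, but that could understate the possible output about a hundredfold. With this polymer in aqueous ethanol, spinning deteriorates and then recovers. At 100–150 mL/h, I should see the cone retract into the needle and deliver a steady jet, with no sheath liquid.

My instinct says such a jet will land wet. Instead, I should expect porous, bead-free microfibers, more uniform than those in the folder. Fast flow probably outruns the drying that clogs the tip, and ethanol loss may precipitate the polymer in flight.

First I will dissolve the polymer at 20% in 8:2 ethanol/water by weight. I will spin downward from a 22 G needle at 15 kV across 20 cm, near 25 °C and 40% humidity. There will be plenty of ethanol vapor, so the hood must be running and the collector grounded. I must also check that the pump handles the back pressure, which may stall it above 150 mL/h.

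Then I will run 1, 10, 30, 60, 100, and 150 mL/h, finishing the series however bad the middle looks. At each rate I will collect for ten minutes, vacuum-dry, and weigh. Yield is dry mass divided by the product of feed rate, time, and polymer mass per solution volume. I will check beads and diameters by electron microscopy, and cut fibers frozen in liquid nitrogen to see the internal pores.

My choice will be the fastest rate that repeatedly gives steady jetting and separate, unbeaded fibers. At roughly 25 g/h, the order would take a few hours instead of a few hundred. That expectation rests on one formulation and apparatus, so I will promise nothing until I have my own weights. I should also warn the requester that the mats will be weaker.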